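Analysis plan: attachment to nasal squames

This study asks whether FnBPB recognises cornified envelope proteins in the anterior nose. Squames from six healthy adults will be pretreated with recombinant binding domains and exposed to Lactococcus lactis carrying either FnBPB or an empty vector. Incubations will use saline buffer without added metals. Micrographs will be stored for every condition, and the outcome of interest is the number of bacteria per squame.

A quick analysis would treat failure of the FnBPB domain to inhibit as proof that its ligands are dispensable. Because FnBPB mediates aggregation, the bound domain could instead be tethering bacteria while masking those ligands. Metal supplementation is not required for clumps to form.

The primary contrast will therefore be ClfB N2N3, another loricrin binder, against buffer. FnBPB N2N3 will be secondary, and ClfA N2N3 will control for specificity. Every donor will contribute to all four arms. Squames will receive 6 µM protein for 40 minutes at room temperature, a wash, and bacteria for one hour at 37 °C.

A blinded reader will assess at least ten squames per arm. For each donor we will report 100 × treated mean / buffer mean, clumped bacteria / total bacteria, and empty-vector background.

Reduction by ClfB without reduction by ClfA will support common ligands, without identifying one. Preserved adherence with new clumping will be classed as possible bridging. Preserved adherence without clumping will trigger activity testing and titration. Since the mechanism is unconfirmed, we will compare capture of both strains on immobilised FnBPB domain.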